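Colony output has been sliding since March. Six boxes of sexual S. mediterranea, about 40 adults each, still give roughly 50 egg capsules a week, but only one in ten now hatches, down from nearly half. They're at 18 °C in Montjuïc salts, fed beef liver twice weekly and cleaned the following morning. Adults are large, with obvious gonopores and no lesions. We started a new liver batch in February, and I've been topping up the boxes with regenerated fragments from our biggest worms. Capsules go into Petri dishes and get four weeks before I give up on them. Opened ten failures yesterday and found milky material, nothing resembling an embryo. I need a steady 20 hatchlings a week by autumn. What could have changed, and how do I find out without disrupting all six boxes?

I suspect the fragment top-ups. Repeatedly cloning your biggest worms can enrich for poor breeders and narrow mate choice, and unfertilized worms still lay capsules. The liver is my second suspect.

1. Stop adding fragments and raise hatchlings as replacements.
2. Borrow 40 adults across the boxes for four groups of ten: regenerates or uncut, hatchling-raised worms, each fed current or different liver.
3. Collect capsules weekly for six weeks, allowing each batch four weeks to hatch. Better hatching from uncut worms implicates the stock, while recovery on different liver implicates food.
4. If all fail, remake the salts, check for sperm with DAPI and bring in proven breeders.

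You need 40% hatching at your current output, so request backup breeders now, as hatchlings take months to mature.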